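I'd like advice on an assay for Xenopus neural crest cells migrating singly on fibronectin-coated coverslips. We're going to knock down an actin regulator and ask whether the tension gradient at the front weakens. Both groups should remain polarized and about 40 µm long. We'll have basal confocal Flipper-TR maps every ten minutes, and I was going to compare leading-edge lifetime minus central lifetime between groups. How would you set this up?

Look at the shape of the profiles before reducing them to a difference. Cultured cells on glass can have a 1–2 µm fringe of long lifetime that outlasts actin arrest. If yours do, a knockdown could abolish the long gradient and still leave a convincing edge-minus-centre value.

1. In each group, identify advancing and retreating edges with a cutoff of 0.2 µm/min.
2. Plot photon-weighted lifetime, Σ(nτ)/Σn, against distance from each, where n is the pixel count of photons and τ their mean arrival time. Continue well past 10 µm.
3. If there is no fringe, leave the boundary pixels in. If both edge types show a prolonged fall, try an actin-arrested reference.
4. If both have a fringe but only the advancing profile keeps dropping, fit the part beyond it. Try 2–3 to 10–12 µm inward as provisional limits, and tune them to your curves.

For that fit, choose one interval that clears the fringe in both groups, then compare the per-cell slopes between knockdown and control.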